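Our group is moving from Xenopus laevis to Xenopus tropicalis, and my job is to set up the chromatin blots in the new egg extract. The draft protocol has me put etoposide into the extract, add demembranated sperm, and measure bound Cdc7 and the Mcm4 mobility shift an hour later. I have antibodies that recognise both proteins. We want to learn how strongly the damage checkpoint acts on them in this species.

The order of addition needs changing. These sperm must also decondense and build nuclei. In laevis extract, etoposide present during that stage traps topoisomerase II on chromatin, and the resulting small nuclei bind less Cdc7 even in caffeine. I could easily mistake that for a powerful tropicalis checkpoint.

I can't assume that everything transfers. Reports from different labs conflict, and the link between poor assembly and Cdc7 loss is an inference. My first run will therefore test it.

1. I'll start with sperm alone in extract at 23 °C and follow assembly under the microscope. Vehicle or 300 µM etoposide goes in once nuclei form. About 30 minutes is my starting estimate, but this extract must set the time, as replication will begin soon afterwards.
2. Parallel tubes will get the drug at 0 and 15 minutes. Every timing gets a partner containing 5 mM caffeine.
3. I'll take chromatin at 40, 60 and 90 minutes, always counting from the sperm.
4. I'll measure the nuclei and blot topoisomerase II, Cdc7, Mcm4 and the phosphatase PP1. If the same behaviour applies, waiting will preserve nuclear size and Cdc7 while reducing trapped topoisomerase. I also need a separate marker showing that the late dose triggers the checkpoint.
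5. I'll cut each Mcm4 band image into halves of equal height and express hyperphosphorylation as 100 × upper signal / total signal.
6. I'll ask what caffeine restores, one readout at a time. If the shift returns and Cdc7 doesn't, I'll record checkpoint-independent Cdc7 loss and a checkpoint-dependent phosphorylation decrease. The decrease probably needs the kinase loss too, since a full supply of Cdc7 outpaces PP1.

A normal shift after late dosing wouldn't mean that this species lacks the response. To uncover it, I'll use 100 µM aphidicolin with partial Cdc7 inhibition, titrating PHA-767491 around 0.75 µM, and look for a loss that caffeine reverses.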